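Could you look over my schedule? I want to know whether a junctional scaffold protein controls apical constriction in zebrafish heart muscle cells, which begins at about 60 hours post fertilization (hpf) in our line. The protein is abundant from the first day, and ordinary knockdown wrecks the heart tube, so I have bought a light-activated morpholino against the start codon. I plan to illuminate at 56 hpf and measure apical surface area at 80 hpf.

Move the illumination to about 38 hpf. The morpholino only stops new synthesis, so at 56 hpf the cells would probably enter constriction with most of their scaffold intact, and a necessary gene could look dispensable. Release, binding and protein decay can together take nearly a day. Start from event onset minus 22 hours, even though the heart is still taking shape then. Leftover protein will probably support it for a while.

Anneal the morpholino to its photocleavable strand at about 1:1, and find a light dose that reproduces your ordinary knockdown when given at 5 hpf. Then pilot 32, 38, 44 and 50 hpf, keeping the latest time that gives a robust defect in a properly formed heart. Raise injected, unlit siblings until fixation to detect leakage, and count differentiated muscle cells before interpreting their shapes.

The 22 hours rests on limited evidence from the retina, and your protein may disappear faster. Stain for it at 60 hpf before believing a negative result. If you need to act at 56 hpf, you will want a direct inhibitor of the protein.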